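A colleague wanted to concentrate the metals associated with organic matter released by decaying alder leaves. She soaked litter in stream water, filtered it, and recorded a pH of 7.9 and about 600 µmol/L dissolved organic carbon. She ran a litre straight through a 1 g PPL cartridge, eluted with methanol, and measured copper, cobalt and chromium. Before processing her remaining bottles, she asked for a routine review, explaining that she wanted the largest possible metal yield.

Numbers like hers arise from two things: how much organic matter the sorbent catches, and how much metal stays with that matter. Her procedure protects the second at great cost to the first. Near pH 8, the ligands are mostly anions and leave in the effluent, metals included.

She should extract at pH 2. In fresh river water, this gives roughly a fourfold carbon gain. Multiplying by the fold change in metal per carbon gives the metal gain, which is about two for copper, even though acid strips off half, and about four for cobalt. Chromium can improve by a factor of tens.

The revised procedure is as follows.

1. Set aside some filtrate to determine carbon and total dissolved metals.
2. Lower the rest to pH 2 with trace-metal-grade HCl, verifying by measurement.
3. Wet the cartridge with methanol, then equilibrate it with 0.01 M HCl.
4. Feed the sample through slowly. Her litre holds 0.6 mmol carbon, within the allowance of about 1 mmol per gram.
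5. Pass two cartridge volumes of 0.01 M HCl through, followed by nitrogen until dry.
6. Recover the extract in at least 5 mL methanol and weigh it to obtain its volume.
7. Remove all solvent from an aliquot, add 1 M nitric acid containing rhodium internal standard, and sonicate for 10–15 minutes ahead of ICP-MS.
8. Express extracted metal as a fraction of the dissolved metal loaded, UV-digesting any totals measured by chelating resin so cobalt is not missed.

The gains are unconfirmed for leaf leachate, so she should first split one batch between both pH values, with replicates and blanks, and compare yields and metal/carbon ratios. Most dissolved metal may still go unrecovered. Her results will describe what PPL extracts at pH 2, so questions about native complexes also need unacidified extracts. For litter soaked in mid-estuarine water, she should expect no copper or nickel advantage.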